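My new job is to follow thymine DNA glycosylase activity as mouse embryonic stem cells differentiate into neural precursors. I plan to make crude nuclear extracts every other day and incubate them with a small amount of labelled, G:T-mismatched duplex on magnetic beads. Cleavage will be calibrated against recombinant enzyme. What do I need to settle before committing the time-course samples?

Low cleavage could mislead me. HepG2 extract blocks uracil excision on immobilized DNA, probably by covering it with proteins, and loading more worsens this while standards look fine. My enzyme and extracts might behave similarly.

I'll test several loads, from under 0.5 µg to my maximum, with and without 1 µg/ml herring sperm DNA, alongside recombinant enzyme and correctly paired substrate. If the competitor raises mismatch-specific cleavage without moving the standards, it goes into every tube, and I'll run the time course at a load where cleavage scales with protein.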